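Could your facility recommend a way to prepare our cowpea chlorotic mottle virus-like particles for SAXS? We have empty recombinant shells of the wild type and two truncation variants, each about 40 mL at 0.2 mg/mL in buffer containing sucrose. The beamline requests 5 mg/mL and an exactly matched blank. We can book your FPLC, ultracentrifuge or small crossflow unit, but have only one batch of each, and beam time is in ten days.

I would use 100 kDa centrifugal concentrators, followed by size exclusion on the FPLC and a final dialysis. You have only 8 mg of each, or 1.6 mL at target before losses, so crossflow holdup would cost too much, and pelleting risks aggregation.

Keep the buffer in which your shells are known to be stable, typically sodium acetate near pH 4.8 with your current salt concentration, because empty CCMV disassembles around neutrality. First take 2 mL of each through sucrose removal and concentration, checking recovery and DLS, since the truncations may behave differently.

By day four, concentrate the remainder to about 1 mL at 2,000 × g and 4 °C, mixing between short spins. Run two 0.5 mL injections on a Superose 6 10/300 column in sucrose-free buffer, pool the capsid peak and reconcentrate to just above 5 mg/mL. Dialyze overnight with one change, and save 50 mL of the final dialysate as your blank and diluent.

Before traveling, spin briefly, recheck A280 and DLS, and keep the samples cold but unfrozen. Measure at 5, 2.5 and 1.25 mg/mL to reveal interparticle effects. If a variant aggregates, stop at 1 to 2 mg/mL, which is often enough for particles this large, or ask about inline SEC-SAXS.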